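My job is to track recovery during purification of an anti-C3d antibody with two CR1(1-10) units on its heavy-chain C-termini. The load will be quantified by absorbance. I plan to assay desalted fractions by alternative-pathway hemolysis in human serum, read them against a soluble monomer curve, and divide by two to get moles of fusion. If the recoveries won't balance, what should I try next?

Dividing by two assumes that a unit is worth the same tethered as free. Yet among densely packed targets, one bound unit can position the other to bind, and an activity assay reads that extra strength as extra material.

With paired CR1 units meeting C3b clusters on red cells, I'd overestimate the fusion three- to sixfold. Impossible recoveries might send me hunting for a column contaminant, while real losses stayed hidden.

So I'd change the calibration first. This format has about 6 to 12 times the monomer's molar potency in the alternative pathway, probably from bivalent C3b binding, against roughly twice in the classical pathway. That range is too broad to use as a divisor. I'll make the standard curve from verified intact fusion at the same serum dilution, and calibrate separately if I add a classical assay.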